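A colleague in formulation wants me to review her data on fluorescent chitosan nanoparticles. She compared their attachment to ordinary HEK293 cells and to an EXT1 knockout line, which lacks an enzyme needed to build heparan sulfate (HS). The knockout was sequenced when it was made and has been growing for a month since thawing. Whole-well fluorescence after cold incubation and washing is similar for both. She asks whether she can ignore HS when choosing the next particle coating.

I cannot answer until I know what the knockout cells display now. The old sequencing could have missed a few HS producers, and others could have entered since. In deficient CHO stocks, such cells can take over within weeks. I do not know how likely that is in this human line, but staining will show whether it has happened.

The arithmetic carries over to particles. A parent-like fraction f multiplies the true difference in well averages by (1 − f), so a heavily mixed culture could hide strong dependence.

I will ask for a repeat with anti-HS flow cytometry on the same day's cells. We will use 10E4 an hour after trypsinisation, exclude dead cells, and judge the histograms against secondary antibody alone. A mixed knockout must be recloned at 0.5–1 cell per well. We would confirm single colonies by microscopy, stain about twenty, and retest particles on negative and positive siblings.

Chitosan may stick to plastic, so I also want cell-free wells. Only equal binding above that background, on verified cells, would support setting HS aside for these particles.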